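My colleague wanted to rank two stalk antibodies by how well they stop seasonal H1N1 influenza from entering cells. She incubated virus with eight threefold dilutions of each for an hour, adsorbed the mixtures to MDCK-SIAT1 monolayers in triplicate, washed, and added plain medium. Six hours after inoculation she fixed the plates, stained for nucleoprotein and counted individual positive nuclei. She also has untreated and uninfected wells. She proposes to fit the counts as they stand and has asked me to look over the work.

Her plan is sound. Washing away a stalk antibody causes trouble when the thing being counted is a multicellular focus. A focus needs spread as well as entry, and antibody left in the overlay can suppress that spread. Removing it in such an assay can make a good antibody look much weaker.

Here, however, the cells were fixed at six hours and scored individually. That leaves essentially no time for progeny virus to produce a second round of stained cells. Each positive nucleus reflects infection by the inoculum, which had already met the antibody. Spread contributes nothing to the count, so she has no reason to repeat the work with antibody in the later medium. She should also retain the preincubation, since entry is what she wants to measure.

She can analyze the plates in the ordinary way.

1. Set the staining threshold using the uninfected wells, and apply it to every well.
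2. Confirm that the monolayers are intact and that untreated wells are well short of complete infection, so that counts track the amount of infectious virus.
3. Subtract any background count, then calculate percent inhibition for each well as 100 × (1 − positive nuclei with antibody / mean positive nuclei without antibody).
4. Fit a sigmoid curve against log concentration for each antibody. Check that the dilutions bracket 50% inhibition, and report a bound if they do not.
5. Compare the EC50s along with their uncertainty. The lower value identifies the more potent entry inhibitor, provided the gap exceeds replicate variation.
6. State the preincubation, wash, fixation time and single-cell scoring in the report.

The values should be labeled as entry inhibition in a single cycle. They need not match EC50s from overnight focus assays, and they answer the question she asked.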